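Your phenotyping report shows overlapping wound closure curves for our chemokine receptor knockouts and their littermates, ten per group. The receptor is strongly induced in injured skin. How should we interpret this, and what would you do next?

We detected no difference in gross closure under these conditions. Strong induction doesn't imply a requirement, since it may simply reflect the arrival of leukocytes carrying the receptor, and chemokine pathways often compensate for each other. However, ten per group only reliably detects differences of about 1.3 standard deviations, so check what the confidence interval still allows.

I'd first review the surgical and medication records. Open mouse wounds close largely by contraction, which can hide epithelial or granulation defects, and perioperative NSAIDs could narrow an inflammatory difference between genotypes. Bupivacaine at the wound can also slow early closure and erase a difference, even when both groups receive it. This varies between labs, so if it was used, compare both genotypes with bupivacaine or saline through day 5, maintaining systemic analgesia, before calling the receptor dispensable.

Next I'd test recruitment directly. Identify which cells express the receptor, confirm its loss in knockouts, and count neutrophils, monocytes and macrophages per wound by flow cytometry at days 1, 3 and 7, starting with about six mice per genotype per time point. Include blood to distinguish poor tissue entry from low circulating numbers. Section a second wound through its centre for epithelial gap, granulation area and CD31 staining, using any existing blocks first.

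If recruitment or histology differs, follow up in splinted wounds with buprenorphine analgesia, agreed with your vet. If both are normal, I'd report the negative result, naming the drugs used, and pursue diabetic or infected wounds only if the receptor's biology points there.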